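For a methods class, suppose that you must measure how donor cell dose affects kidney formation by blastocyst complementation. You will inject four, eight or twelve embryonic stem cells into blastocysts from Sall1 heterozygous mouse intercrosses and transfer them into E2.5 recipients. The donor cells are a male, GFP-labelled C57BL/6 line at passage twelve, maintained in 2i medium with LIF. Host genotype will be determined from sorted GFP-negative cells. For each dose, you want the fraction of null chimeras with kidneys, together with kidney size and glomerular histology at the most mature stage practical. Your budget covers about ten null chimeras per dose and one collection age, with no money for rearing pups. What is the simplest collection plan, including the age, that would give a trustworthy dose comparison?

We want the oldest kidneys we can get without letting survival choose our sample. Uncomplemented Sall1 nulls die around birth, so waiting would remove the very failures we need to count.

Could we at least keep the rescued animals longer? We have no rearing budget, and kidneys would not guarantee survival anyway. Sall1 also acts in the developing nervous system, so rescued pups risk failing to suckle.

The real choice is therefore between birth and just before it. Assuming delivery at about E19.5, collecting at E18.5 costs us one day. Nephron formation continues for several days after birth, so neither age gives a finished kidney, but both give deep glomeruli with capillary loops. An overnight delivery, however, leaves hours for weak pups to die and be eaten. If five of ten nulls had kidneys and we lost two failures, our rescue rate would rise from 5/10, or 50%, to 5/8, or about 63%. That could mask a dose effect, and one extra day of maturity isn't worth it.

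Could genotyping mislead us? Donor cells carry wild-type Sall1 and would make a null look heterozygous, but sorting GFP-negative cells addresses that, provided the label stays on. Could higher doses alter fetal growth? They might, so we should read kidney size against body weight.

Our tighter limit is numbers. With a quarter of hosts null, ten null chimeras means about 10 × 4 = 40 chimeras per dose. Near 50% rescue, the standard error of a difference between doses is √(0.25/10 + 0.25/10), or about 22 percentage points, so we will resolve only large effects.

Let's collect every litter by caesarean at E18.5, timed by the recipient, sixteen days after transfer. We'll weigh and genotype every fetus, score kidneys in all GFP-positive nulls, and measure and fix those kidneys for histology. Our one precaution is to record resorptions and dead fetuses by dose, since twelve cells might increase earlier losses. We can be confident in the age, but much less sure that the rise in rescue we expect with dose will be detectable.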